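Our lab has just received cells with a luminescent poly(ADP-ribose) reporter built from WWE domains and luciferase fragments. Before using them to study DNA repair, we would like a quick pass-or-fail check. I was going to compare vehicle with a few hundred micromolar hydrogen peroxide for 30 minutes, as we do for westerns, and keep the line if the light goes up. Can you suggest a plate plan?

That check could fail a perfectly good reporter. Western-strength peroxide is about ten times too much for it. Over 30 minutes, output builds from approximately 12.5 to 50 µM and then declines, even though poly(ADP-ribose) can still be present. Oxidative interference with the light reaction is suspected but has not been proved.

Build the plate around low concentrations. Use vehicle plus twofold dilutions from 200 down to about 3 µM, with around eight wells each. The turning point is based on a single cell line, so this series will locate yours. If there is room for just one concentration, take 50 µM, or 25 µM to be cautious.

Give identical treatments to a partner line with the binding-defective R163A WWE domain on its N-terminal fragment. At 30 minutes, exchange the medium for medium containing 150 µg/mL D-luciferin, allow four minutes, and measure. Express each line's treated mean as a multiple of its own vehicle mean.

Pass the reporter if it climbs while its partner stays flat, then confirm with PARP and PARG inhibitors, which should lower and raise the signal respectively. Wherever both lines drop, the readout is compromised, so judge them at a lower dose.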